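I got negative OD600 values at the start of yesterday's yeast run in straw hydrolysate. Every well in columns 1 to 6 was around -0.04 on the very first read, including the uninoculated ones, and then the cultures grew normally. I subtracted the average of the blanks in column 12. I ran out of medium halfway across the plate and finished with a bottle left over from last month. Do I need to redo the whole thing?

No, you can almost certainly rescue it by reblanking. The likeliest explanation is that last month's bottle was darker, as hydrolysate often becomes in storage. If you filled from left to right, column 12 held that older medium, so you subtracted about 0.04 too much from columns 1 to 6. The offset was there on the first read and in uninoculated wells, so the yeast didn't cause it.

Go back to the raw readings and do the following:

- Compare the uninoculated wells on each side. A step where you changed bottles supports this explanation, and reading equal volumes of any leftover media side by side will confirm it.
- Correct columns 1 to 6 with their own uninoculated wells, and use column 12 only for wells filled from the old bottle. Subtract at each time point if the blanks drift.
- Recalculate growth rates and lag times, because even a small offset distorts log-transformed data at low OD.

If the two media read the same, or only column 12 is high, suspect a different fill volume, condensation or bubbles in those blanks. Using nearby uninoculated wells is still the fix. Where you have none, subtract each well's first reading and add back the expected inoculum OD as measured on that reader.

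What reblanking can't remove is a biological difference between the bottles, since inhibitors such as furfural can change during storage. Comparisons within each half are fine. If you have the same strain and condition on both sides, and its corrected lag, rate and final OD agree, comparing across the plate is reasonable. If they disagree, or your key comparison falls across the two bottles with no shared control, repeat just that comparison.

Next time, pool enough medium before you start, about 25 mL for a full plate at 200 µL per well, and scatter a few blanks across the plate.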